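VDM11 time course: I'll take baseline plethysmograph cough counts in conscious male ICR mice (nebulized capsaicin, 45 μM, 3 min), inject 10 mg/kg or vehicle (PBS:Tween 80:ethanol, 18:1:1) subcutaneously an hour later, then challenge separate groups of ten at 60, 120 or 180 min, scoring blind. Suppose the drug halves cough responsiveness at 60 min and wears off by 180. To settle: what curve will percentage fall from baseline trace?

Let's start with what each mouse experiences: one baseline challenge and one test challenge, two to four hours apart. Could desensitization mimic the drug? A single three-minute exposure to 45 μM capsaicin would have to halve the response two hours later, which is unlikely for so brief and modest a stimulus. The injection and solvent could also lower counts, but assuming 10 mL/kg, we are giving roughly 0.4 g/kg ethanol, much of which a mouse clears within an hour. Both effects would also appear in the vehicle group at each time, so we would see them and could correct for them.

Now let's imagine that the vehicle groups look fine and our curve is still wrong. Working backwards, we reach the step they cannot check, which is calling a pressure deflection a cough. Mouse coughs are small, and sniffs, sneezes or movements could be counted with them. If half our baseline events were unrelated and unaffected by the drug, a true 50% fall would read as 25%. If a tenth were, we would read 45%. Scoring the characteristic inspiration and abrupt expiration should exclude most sniffing and movement, and a steady residue would make the curve shallower without moving its peak or recovery. We have no particular reason to expect enough misclassification to erase the pattern.

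So we expect the percentage fall from baseline to be about 50% at 60 minutes, declining to about zero, or the vehicle level, by 180 minutes. The 120-minute value should lie between them, roughly 25% if recovery is steady, although the stated assumptions do not fix it. Vehicle groups should stay near zero throughout. We would draw a descending curve with its largest measured effect at 60 minutes, bearing in mind that these three times do not locate the exact peak.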